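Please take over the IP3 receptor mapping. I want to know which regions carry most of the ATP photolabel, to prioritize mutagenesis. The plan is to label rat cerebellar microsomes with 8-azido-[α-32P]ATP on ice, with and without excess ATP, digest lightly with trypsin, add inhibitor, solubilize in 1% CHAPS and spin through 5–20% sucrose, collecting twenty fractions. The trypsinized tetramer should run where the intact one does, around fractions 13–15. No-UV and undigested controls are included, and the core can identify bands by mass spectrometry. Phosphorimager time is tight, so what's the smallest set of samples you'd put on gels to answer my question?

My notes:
I need the distribution of ATP-specific label across the receptor, using as little screen space as possible. The tempting answer is to pool fractions 13–15 from each condition and ignore everything else, so I should work out what that assumes.

Could the complex move? Lightly trypsinized IP3 receptor should hold together in CHAPS, and pooling three fractions tolerates a small shift. Could the label fall off? The photoadduct is covalent, and the no-UV sample covers carried-over probe. Other microsomal ATP-binding proteins, especially SERCA, will also label and compete, but most should sediment more slowly than the tetramer, and mass spectrometry can identify remaining bands. None of these calls for twenty lanes per gradient.

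What bothers me is that normal sedimentation only shows that most of the mass stays together. Trypsin could release a short, exposed segment carrying much of the label without noticeably shifting a complex of over a megadalton. That piece would stay near the top, and the peak would give me a clean map of whichever sites remained. I could then prioritize the wrong region. Simply counting the upper fractions won't settle it, because free probe and other labeled proteins will dominate there. The undigested peak is my best reference, since the summed signal in the retained fragments should match its full-length band at equivalent receptor recovery. Digest sampled before solubilization would also show competable fragments that later go missing.

I'll run six lanes on one gel that retains small peptides, with one exposure. Four will be pooled fractions 13–15 from the digested, digested plus excess ATP, no-UV and undigested samples. The other two will be unfractionated digest with and without excess ATP. I'll freeze the remaining fractions and run the upper ones only if the digested peak falls short of the intact signal. Losing a labeled segment is a real risk, though less likely than not, and I'm fairly sure these six lanes would reveal a loss large enough to change our mutagenesis priorities.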